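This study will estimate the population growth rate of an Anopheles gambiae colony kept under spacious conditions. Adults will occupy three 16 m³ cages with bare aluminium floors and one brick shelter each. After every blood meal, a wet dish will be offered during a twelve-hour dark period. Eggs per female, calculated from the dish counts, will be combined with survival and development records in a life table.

The bare aluminium matters because, in large unlit cages, females often lay on reflective floors. Missing those eggs would bias fecundity and growth rate downward. Each dish will therefore stand beside the shelter under a dim, directed lamp that stays on throughout the night.

Because support for this practice comes from one facility, we will verify recovery. Counts from previously cleaned floor patches will be scaled to the whole floor, and capture will be reported as dish eggs / (dish eggs + floor eggs). The life table will use the combined total.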